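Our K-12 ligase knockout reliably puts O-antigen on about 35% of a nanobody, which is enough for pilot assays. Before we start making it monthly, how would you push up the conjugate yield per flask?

I'd go for more cells per flask and a longer, gentler induction first. At 35% the pathway works well, and driving the nanobody harder usually just adds unmodified protein.

Use buffered Terrific Broth in baffled flasks filled to no more than a fifth of their volume. Start from a fresh colony, induce at OD600 0.6 to 0.8, and grow for 16 to 20 hours at 25 to 30°C. In 25 mL cultures, compare both temperatures with your current nanobody inducer level and a quarter of it. Score conjugate recovered per mL of culture, since the best percentage may not give the most product. Check the spent medium too, as nanobodies often leak during long inductions.

For monthly production, it's also worth deleting wbbH through wbbL in parallel, if your strain still has them and your pathway doesn't borrow their enzymes. These leftover K-12 O-antigen genes can hold back glycosylation even without the ligase. The benefit depends on the system, so compare both hosts with identical plasmids and induction.

If occupancy stays flat, change the construct. Put the acceptor site on a flexible C-terminal linker, away from the binding loops, and add a second copy if multiple chains are acceptable. If occupancy falls as nanobody expression rises, glycan supply or transfer is limiting. Try modestly more oligosaccharyltransferase, then delete wecG to reduce competition from enterobacterial common antigen, keeping wecA intact.

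For recovery, extract the periplasm twice, then follow affinity capture with size exclusion to remove free nanobody. Before committing, recheck binding and chain length, and freeze single-use seed stocks. If the conjugate survives freezing, one large quarterly batch will be less work and more consistent than monthly preps.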